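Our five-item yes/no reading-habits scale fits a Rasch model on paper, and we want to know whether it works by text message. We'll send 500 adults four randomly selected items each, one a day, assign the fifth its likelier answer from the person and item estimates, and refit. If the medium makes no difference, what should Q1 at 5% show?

Self-selection of questions would be most people's worry, but your respondents don't choose which item they miss. More consequential is that part of each record will be calculated from the remainder. A calculated best answer never surprises, while a probability model requires occasional surprises, so the two disagree systematically.

Your fifth answers will switch abruptly from no to yes as the predicted chance passes one half. No refitted Rasch curve reproduces that switch. Expect frequent rejection, plausibly half the time or more, though your pattern of gaps may change the rate. You would then blame text messaging for misfit caused by entering the likelier answer.

Analyse just the four real answers per person by marginal maximum likelihood. If your Q1 routine needs all five, draw the fifth with its Rasch probability, so that a 60% chance gives yes only 60% of the time. Either should bring false rejection much nearer 5%. Confirm that by simulating your four-of-five design before interpreting the result.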